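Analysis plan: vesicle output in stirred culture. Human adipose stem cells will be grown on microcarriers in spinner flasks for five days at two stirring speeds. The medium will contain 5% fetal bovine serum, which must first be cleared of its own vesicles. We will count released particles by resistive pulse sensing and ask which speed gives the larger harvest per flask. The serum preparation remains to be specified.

The obvious choice is to pass the serum through a 100 kDa filter and accept it once the particle count is low. However, that also removes nearly 90% of its protein. Adipose stem cells grow poorly in 5% filtrate and yield fewer particles, so we would be optimizing stirring for a struggling culture.

Polyethylene glycol (PEG) clears particles about equally well while preserving growth. We will mix 100 mL of serum with 25 mL of 50% w/v PEG 6000, hold it overnight at 4°C and spin at 1,500 × g for 30 minutes. The sterile-filtered supernatant will be used at 5%.

Before comparing speeds, we will count cells after five days on microcarriers in untreated, ultrafiltered and PEG-treated serum, allowing for the last supplying only 4% original serum. Harvests will be corrected against matching cell-free flasks, and a PEG-only control will test for interference with the measurement.

If PEG impairs growth or counting, we will ultracentrifuge 25% serum at 120,000 × g for 18 hours. Otherwise, both speeds will be run in PEG-treated serum.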